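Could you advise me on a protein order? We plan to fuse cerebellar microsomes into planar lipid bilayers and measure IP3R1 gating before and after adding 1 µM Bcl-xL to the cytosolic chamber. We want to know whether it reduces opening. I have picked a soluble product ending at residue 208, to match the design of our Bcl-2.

Order residues 1–233 as your main reagent. In nuclear patches, tailless Bcl-xL, although folded, fails at 1 µM where full-length protein inhibits. Purified tailless Bcl-2 still works, so matching its design is misleading.

Ask for an intact mass, because bacterial production sometimes clips the tail, and confirm that the batch suppresses Bax-driven liposome leakage. Your bilayers may differ from nuclear patches, so compare both forms there at equal doses and submaximal IP3, beside vehicle. Raise the short form's dose before declaring it inactive, and rest your answer on the verified full-length protein.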